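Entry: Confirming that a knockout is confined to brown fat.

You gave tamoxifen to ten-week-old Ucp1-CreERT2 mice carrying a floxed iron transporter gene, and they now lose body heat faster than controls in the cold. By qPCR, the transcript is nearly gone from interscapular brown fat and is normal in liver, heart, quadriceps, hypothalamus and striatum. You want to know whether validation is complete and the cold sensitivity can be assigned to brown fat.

Problem: This driver can recombine in a small fraction of choroid plexus cells while all those control tissues read normal. A longer panel may still omit such a small structure, and whole-brain RNA dilutes it. Complete loss from cells supplying a fraction f of the transcript shifts qPCR by −log2(1 − f) cycles, just 0.03 cycles at 2%.

Remedy: Let a reporter survey choose your PCR samples.

1. Cross your exact driver to Rosa26-tdTomato. Constitutive Ucp1-Cre can behave differently and is no substitute.
2. Match your experimental age, tamoxifen schedule and housing temperature. Include Cre-negative mice for background fluorescence and uninduced carriers for leakiness.
3. Inspect organs broadly under a fluorescence stereomicroscope, then section them to identify labeled cells. Include the brain ventricles, keeping the choroid plexus intact.
4. In your floxed mice, dissect each positive site separately and test for the recombined allele, or use an in situ probe against the deleted exon. Reporters can recombine more readily than your gene.
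5. Measure the transcript in white fat after cold exposure. It may stay normal despite browning, because Cre expression and tamoxifen must coincide.
6. Ask whether losing the transporter at any additional site could explain the cold sensitivity. If so, confirm with an independent driver or local deletion.

If you cannot run the survey, write: "The transcript was reduced in interscapular brown fat but not detectably in liver, heart, quadriceps, hypothalamus or striatum. This line has been reported to activate a reporter in a small fraction of choroid plexus cells, which we did not examine."

Limits: The choroid plexus evidence is sparse and qualitative. It establishes neither loss of your gene nor a physiological effect, which steps 4 and 6 address. The driver remains highly selective for brown fat.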